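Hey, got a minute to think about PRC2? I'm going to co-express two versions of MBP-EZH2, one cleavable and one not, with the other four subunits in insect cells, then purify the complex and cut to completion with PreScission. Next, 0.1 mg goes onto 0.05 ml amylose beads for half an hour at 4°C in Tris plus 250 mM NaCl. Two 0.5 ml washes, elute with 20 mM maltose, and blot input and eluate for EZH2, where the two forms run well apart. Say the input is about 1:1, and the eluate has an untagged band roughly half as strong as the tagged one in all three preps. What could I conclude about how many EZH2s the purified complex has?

Picture an EZH2 that has just lost its MBP. For half an hour it sits in cold buffer with no handle for amylose, and then it meets two washes. To reach your eluate, it must hold on to a tagged partner, linger in trapped liquid, or stick to the beads itself.

Could those last two routes explain your band? Each wash dilutes the trapped liquid roughly tenfold, leaving about 1% of the unbound protein. Your load is only about 0.3 nmol of complex, well below the resin's capacity, so tagged capture should be reasonably efficient. Even at 20% capture, carryover would give a ratio near 0.05. Direct sticking would have to be substantial, survive 250 mM salt, and then reverse when maltose arrives, although maltose gives an untagged protein little reason to let go. That is unlikely to produce 0.5. A fully cleavable prep run alongside would document the background.

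The molecule might also change partners while it waits, or lose one during the washes. Swapping beforehand preserves a random mixture, while dissociation during washing lowers the untagged signal, so neither invents an association. Cold, brief handling at this salt also gives it little reason to aggregate.

Now count its possible partners. With one EZH2 per complex, essentially no untagged protein is recovered. With two, random assembly gives tagged-tagged, mixed and untagged-untagged complexes at 1:2:1. The beads keep the first two classes, which contain four tagged copies for every two untagged, exactly your ratio. Three copies would give 0.75, and four about 0.88.

You could conclude that your purified PRC2 contains more than one EZH2, most simply two, as expected for a dimer. Provided the blot is in its linear range, that is the reading I would take. The ratio is a population average, so mass photometry or SEC-MALS would distinguish uniform dimers from a mixture of monomers and larger assemblies.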